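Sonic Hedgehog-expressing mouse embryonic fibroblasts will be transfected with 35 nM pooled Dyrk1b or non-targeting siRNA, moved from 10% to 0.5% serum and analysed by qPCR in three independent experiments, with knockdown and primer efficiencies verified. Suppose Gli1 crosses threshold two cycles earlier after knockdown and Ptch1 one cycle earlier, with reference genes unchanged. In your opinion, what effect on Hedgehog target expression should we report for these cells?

An earlier threshold crossing means more starting template. With unchanged reference genes and efficiencies near 100%, two cycles correspond to a fourfold increase in Gli1 and one cycle to a twofold increase in Ptch1. At 90% efficiency, the figures would be about 3.6 and 1.9. The unequal responses are reasonable, because Ptch1 has appreciable basal expression and Gli1 usually has the wider dynamic range.

Serum deserves consideration, since DYRK1B is connected to RAS-RAF-MEK signalling and quiescence, either of which can influence Hedgehog output. However, both arms undergo the same shift to 0.5% serum, a standard condition that promotes ciliation and reduces mitogenic signalling. Serum therefore cannot produce the difference by itself. An interaction with knockdown might give a different effect size in 10% serum, but that would limit generalisation without invalidating this measurement.

An off-target action of the pool is also possible. It would have to raise an already stimulated pathway severalfold, and dividing the dose among several duplexes weakens each one's unintended effects. It is a less likely explanation than the verified loss of Dyrk1b, although individual siRNAs or rescue would strengthen the attribution.

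The report should state that Dyrk1b knockdown increased Hedgehog target expression, by approximately fourfold for Gli1 and twofold for Ptch1 relative to non-targeting siRNA, in Sonic Hedgehog-expressing fibroblasts in 0.5% serum. This is consistent with DYRK1B restraining ongoing Hedgehog signalling under these conditions.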